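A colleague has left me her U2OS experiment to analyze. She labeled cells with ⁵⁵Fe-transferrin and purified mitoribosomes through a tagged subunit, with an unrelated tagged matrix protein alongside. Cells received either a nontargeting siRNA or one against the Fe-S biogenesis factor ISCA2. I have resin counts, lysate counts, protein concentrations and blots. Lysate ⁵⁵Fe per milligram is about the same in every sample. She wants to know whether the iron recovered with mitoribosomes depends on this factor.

My first question is whether the knockdown could have added iron to the resin. That happens when a core factor such as ISCU2 is removed: cells import extra iron, mitochondria accumulate it, and probable aggregates come down with large complexes. In that situation I would need to deplete the ligating subunits instead.

But ISCA2 acts late in the pathway, where depletion avoids that overload, and her lysates show no iron gain. The ordinary comparison is appropriate.

I will divide each resin count by its input protein and see whether the mitoribosome value drops toward the unrelated bait's value after knockdown. I will read the blots for ISCA2 depletion, bait recovery and ribosomal partners. Iron behavior is not consistent from lab to lab, so I will also look over her control-resin counts as I tabulate them.

If the signal falls, I will report that it depends on ISCA2. I will not infer a [4Fe-4S] cluster, because mitoribosomes carry [2Fe-2S] clusters and probably need late factors indirectly, through the assembly protein METTL17.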